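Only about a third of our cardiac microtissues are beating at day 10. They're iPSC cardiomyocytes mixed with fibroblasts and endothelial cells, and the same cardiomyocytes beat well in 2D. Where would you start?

I would start with the cardiomyocyte fraction actually present in the tissues. Fibroblasts can overgrow and interrupt coupling, and cardiomyocytes often survive dissociation worse than the other cells, so good 2D beating doesn't guarantee enough of them in 3D.

First, film the quiet tissues at 37°C, an hour or two after feeding, because cooling alone can stop them. Then field-pace at 1 Hz, with a calcium dye if possible. If they follow, they are excitable and simply quiescent, which can accompany maturation and may need no fix. Calcium transients without movement suggest weak or restrained contraction. If neither appears, compare beating and silent tissues for troponin T, vimentin and viability, and consider these causes.

1. There may be too many fibroblasts. Sparse cardiomyocyte islands in dense stroma would confirm it. Start at 70% cardiomyocytes, 15% endothelial cells and 15% fibroblasts, correcting for cardiomyocyte purity, and try 5% fibroblasts alongside. Use low-passage cardiac fibroblasts.

2. Dissociation may have damaged the cardiomyocytes. Look for loose aggregates and a halo of debris in the first two days. Shorten digestion, pipette gently, include ROCK inhibitor for 24 hours and let thawed cells recover in 2D for several days. Replate some of the same suspension to check that it resumes beating.

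3. The medium may be unsuitable. Serum and growth factors in endothelial media encourage fibroblast growth, and RPMI is low in calcium. Move some silent tissues into your 2D medium for a few days, and test others in Tyrode's with 1.8 mM calcium.

4. The tissues may be too large. Dead cores, especially above roughly 400 to 500 µm, point here. Use about 5,000 cells each and change half the medium every two to three days.

For the next run, put cardiomyocyte-only spheroids beside both fibroblast ratios, in both media. If only the mixtures fail, add each partner separately to find the culprit. If everything fails, concentrate on dissociation or try another differentiation batch, ideally over 80% troponin T positive.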